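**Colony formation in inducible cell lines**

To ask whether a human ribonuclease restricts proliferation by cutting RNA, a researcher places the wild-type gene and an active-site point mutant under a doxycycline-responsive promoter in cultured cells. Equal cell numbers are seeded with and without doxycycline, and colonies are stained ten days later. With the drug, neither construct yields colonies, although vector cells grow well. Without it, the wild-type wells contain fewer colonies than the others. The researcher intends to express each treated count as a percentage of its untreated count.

That calculation would give both constructs zero and discard the informative difference. Inducible promoters can leak, and a few nuclease molecules can cut many RNAs. After full induction, even a mutant's slight activity may prevent growth. Untreated wells should therefore be analyzed as a low-expression experiment.

1. Prepare fresh, independent cell pools in tetracycline-free serum, since prolonged passage favors cells that have silenced the gene.
2. Seed matched numbers of viable cells.
3. Divide each colony count by the vector count under the same treatment.
4. Compare wild type with mutant without doxycycline first. A reproducible deficit confined to wild type supports catalytic dependence, even when induction eliminates both.
5. If both grow normally untreated, examine the induced wells, and titrate doxycycline if both fail there. If both fail untreated, reduce copy number or promoter strength.

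This reasoning extends limited observations in yeast, and excess mutant protein could be harmful in itself. Verify its expression after brief induction, then test whether a second active-site mutation restores colonies without lowering protein abundance.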